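An unbroken magnetic bacterium follows a magnet just as its extracted particles do. It can therefore stay in the preparation through repeated washes. When yield is measured as total iron, a poor extraction can look superior, probably because whole cells bring extra iron along.

Seaweed chemists face a related problem when they precipitate a mild extract with calcium and weigh it as alginate. Other polysaccharides come down too, and the balance counts them all. In both procedures, an unselective collection step feeds an unselective measurement, and the target is overestimated.

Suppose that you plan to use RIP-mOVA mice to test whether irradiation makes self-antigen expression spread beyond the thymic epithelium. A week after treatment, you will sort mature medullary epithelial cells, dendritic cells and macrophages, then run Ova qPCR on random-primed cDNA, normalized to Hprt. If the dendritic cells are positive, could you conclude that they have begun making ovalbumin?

Random priming collects broadly, like the magnet or the calcium, and PCR then gives one product from either RNA strand. Antisense could thus pass for newly induced message. Washing or re-sorting won't help, because it may lie inside the correct cells.

Even untreated RIP-mOVA thymus gives signal in multiple antigen-presenting subsets, unlike RIP-OVAhi, where only mature medullary epithelium does. Antisense is a plausible but unproven reason. A positive alone would therefore show neither induction nor protein production. Establish the pattern in your own line as follows.

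1. Sort every population from treated, untreated and nontransgenic mice.
2. Reverse transcribe sense RNA with the reverse primer and, separately, antisense with the forward primer.
3. Include enzyme without primer, and adopt tagged primers if self-priming is substantial.
4. Use standard curves to report sense copies and their fraction of both strands.
5. Claim wider expression only if sense copies rise above untreated levels and in situ hybridization places them in dendritic cells.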